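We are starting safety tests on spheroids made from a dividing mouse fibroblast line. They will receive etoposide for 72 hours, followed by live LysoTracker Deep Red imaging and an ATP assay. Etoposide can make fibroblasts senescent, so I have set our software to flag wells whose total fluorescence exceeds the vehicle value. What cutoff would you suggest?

Flag decreases instead. In spheroids, Deep Red stains the living rim, so the summed signal should follow viable tissue downward as dose rises. Arrest adds little brightness and leaves less tissue than in growing controls, so your rule could pass harmful doses as safe.

Express totals as percentages of vehicle, flag drops beyond normal vehicle variation, and fit a descending curve. Expect losses before obvious death. This expectation rests on limited work in cancer spheroids, so check that your EC50 is within about twofold of the ATP value from those wells.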